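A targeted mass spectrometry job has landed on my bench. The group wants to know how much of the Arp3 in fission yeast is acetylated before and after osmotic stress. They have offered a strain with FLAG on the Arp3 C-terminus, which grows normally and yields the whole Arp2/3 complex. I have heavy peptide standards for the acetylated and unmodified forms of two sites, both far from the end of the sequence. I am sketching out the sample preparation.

A quick run would report the acetylation of Arp3-FLAG as though it were that of native Arp3. If the tag suppresses modification in the cell, I will get a precise number that is too low, and heavy standards cannot correct it. Normal growth and assembly do not exclude this. Nor does the position of the sites, because a terminus can be needed for acetylation elsewhere.

I will ask for a strain with untagged Arp3 and FLAG on another stable subunit. After checking that this bait recovers Arp3 well, I will purify the intact complex, cut out the native Arp3 band, digest it and add the standards. Its peptides will confirm its identity. For each site and condition, I will divide the acetylated amount by the sum of the acetylated and unmodified amounts.

I know of this effect only from blots of the septin Shs1, so Arp3 may be unaffected, and the partner's tag could matter too. Processing their original strain in parallel will show whether the two preparations agree.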